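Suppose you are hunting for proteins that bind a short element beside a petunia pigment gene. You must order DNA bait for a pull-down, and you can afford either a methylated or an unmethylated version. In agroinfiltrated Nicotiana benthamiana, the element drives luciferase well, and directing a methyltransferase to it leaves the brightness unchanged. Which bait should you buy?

Most of you will pick unmethylated bait. But who established that the glowing reporter was unmethylated? The leaf may have methylated it already. Your enzyme would then add little, and plain bait could miss the very protein you want.

So take methylation away before you order. Target the human TET1 catalytic domain with dCas9, trying a central guide and terminal guides one at a time, since editing seems to act locally. Within each leaf, measure targeting over scrambled signal, and divide by that same ratio for dead TET1. Test the logarithm against zero across plants. Include dCas9 alone as another check on binding.

If the quotient falls below one, methylation supports activity, and you should seek your activator with methylated bait. If it rises above one, use unmethylated bait for the activator.

This warning rests on sparse evidence, and your methyltransferase might simply be weak. Bisulfite sequence the reporter under both scrambled and targeting guides. That shows whether editing worked and which cytosines your bait should carry methylated. An active, unmethylated reporter would justify plain bait.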